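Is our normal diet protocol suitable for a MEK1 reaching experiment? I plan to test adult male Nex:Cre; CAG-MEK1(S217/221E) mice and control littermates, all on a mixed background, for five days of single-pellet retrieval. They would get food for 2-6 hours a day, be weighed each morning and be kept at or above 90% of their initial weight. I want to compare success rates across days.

Yes, that protocol is reasonable for your cross.

The thing to check with this transgene is the driver. Rbp4:Cre recombines in the liver as well as layer V, and mice in which it activates MEK1 have enlarged livers. There is anecdotal evidence that those animals can sicken and die on mild restriction, for reasons nobody has pinned down. For them, you would remove food for just 2-4 hours before each session, as a precaution of uncertain benefit.

Your driver is Nex:Cre, and these mice can be tested on the feeding window and weight limit you describe. Your comparison is with their own littermates, so you also have no second line whose schedule you need to match.

Treat both genotypes identically, and carry on with your morning weights, condition checks and usual humane endpoints. Give extra food to any mouse approaching the weight limit. Be aware that reaching does not improve with training in these mutants, so a flat curve is no reason to make them hungrier.

Go ahead with 2-6 hours of daily feeding as planned.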